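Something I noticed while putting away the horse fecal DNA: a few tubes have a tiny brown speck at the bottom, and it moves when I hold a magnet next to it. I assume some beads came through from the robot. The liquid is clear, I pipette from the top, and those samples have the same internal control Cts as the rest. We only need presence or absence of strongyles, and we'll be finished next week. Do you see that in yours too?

A little bead carryover is common with robotic extractions, and a speck that follows a magnet is almost certainly that. Beads can inhibit PCR or interfere with fluorescence if enough get into the well, but your matching internal control Cts show that isn't happening. Your strongyle calls should be fine, and there's no need to re-extract or adjust the robot before you finish.

- Keep pipetting from the top, and if a tube is running low or has been mixed, stand it on a magnet for a minute first.
- If you're keeping the DNA long term, you can move the clear liquid to a fresh tube while it's on the magnet, though freezing it with the speck is generally fine.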